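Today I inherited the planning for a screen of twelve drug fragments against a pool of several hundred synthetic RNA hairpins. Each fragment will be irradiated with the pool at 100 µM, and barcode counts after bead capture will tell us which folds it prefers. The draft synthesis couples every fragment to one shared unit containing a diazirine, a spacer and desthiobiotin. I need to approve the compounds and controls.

What catches my eye is that desthiobiotin will be present while the lamp is on. It or the spacer could bind hairpins weakly and become permanently attached, obscuring every fragment's preferences even where competition looks convincing.

I am switching the shared unit to a small diazirine-alkyne and adding a fragment-free version as the reference for all counts. Desthiobiotin azide gets clicked on after irradiation, and I will budget for about half the RNA disappearing. I am extrapolating from one riboswitch, so I will pilot both fragment-free units and compare their capture.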